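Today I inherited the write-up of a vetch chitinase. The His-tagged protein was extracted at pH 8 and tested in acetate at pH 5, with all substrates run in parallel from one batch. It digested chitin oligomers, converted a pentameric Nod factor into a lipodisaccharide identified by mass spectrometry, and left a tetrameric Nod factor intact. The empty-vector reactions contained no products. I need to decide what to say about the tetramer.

Most people would begin by reading this as substrate preference, and here I agree. I would suspect the preparation or buffer if the enzyme had cut only chitin oligomers, since those can be digested while Nod factor activity stays hidden. That would call for extraction at pH 7.5, immediate glycerol and neutralisation, and a fresh assay at pH 7. But this very batch cleaved another Nod factor at pH 5, so that activity is plainly present. I will report no detectable tetramer cleavage under these conditions and finish the write-up.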